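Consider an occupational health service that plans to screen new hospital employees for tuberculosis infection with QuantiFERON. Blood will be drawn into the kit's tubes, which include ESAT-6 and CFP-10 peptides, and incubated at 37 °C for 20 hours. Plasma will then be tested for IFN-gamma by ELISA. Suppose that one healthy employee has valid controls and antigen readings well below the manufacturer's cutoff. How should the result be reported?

Report it as negative by the kit's criteria. Peptides from these antigens do give weak IFN-gamma responses, far below those to recombinant protein, when diluted blood is cultured for seven days. That finding varies among laboratories, and anyone running such cultures should check it locally. Here, incubation ends at 20 hours. Peptides work in overnight whole blood, and the cutoff was set for these very tubes, so a shortfall after a week has no bearing. Subtract the nil value, apply the manufacturer's cutoff, and issue the report as usual.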